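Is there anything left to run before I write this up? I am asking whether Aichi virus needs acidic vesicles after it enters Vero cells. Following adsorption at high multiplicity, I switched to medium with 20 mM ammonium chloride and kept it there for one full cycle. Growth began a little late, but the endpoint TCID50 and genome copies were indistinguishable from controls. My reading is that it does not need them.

Repeat the experiment with the drug starting at several different times, above all in the middle of exponential growth. A concentration that barely matters when present all along can severely reduce titer, RNA and capsids when introduced then. The evidence comes from a single system and the cause is unsettled, so you need to test your own.

1. Run a synchronized, untreated growth curve and find where RNA and titer climb fastest.

2. Begin treatment in separate wells straight after adsorption, shortly before the climb, midway, as it finishes and on the plateau. Around the climb, keep gaps below a sixth of the cycle, since sensitivity can pass that quickly. Give controls identical medium changes and harvest all wells together.

3. Work out log10(treated/control) for both readouts at each start. A value of -1 means a tenfold reduction. Collect a spare well at each addition to tell whether material stopped accumulating or was lost.

4. Investigate your lag by binding virus in the cold, warming briefly with drug and washing it out. Slower entry could explain a delay that later recovers.

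5. If one time proves sensitive, examine empty and full capsids on gradients, maturation cleavage on gels and replication sites by double-stranded RNA staining. Measure viral protein synthesis and include a replication inhibitor before blaming assembly. Poor translation also erases labeled capsid peaks, and failed assembly may itself lower RNA.

6. Measure vesicle pH in that window under both long and freshly started treatment. If acidity returns only with long exposure, that favors cellular compensation. Repeat the additions with bafilomycin, which works differently, before attributing inhibition to pH.

Your reading stands if every addition is harmless despite verified neutralization. Until then, report an unchanged endpoint under the schedule you used and leave the requirement open.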